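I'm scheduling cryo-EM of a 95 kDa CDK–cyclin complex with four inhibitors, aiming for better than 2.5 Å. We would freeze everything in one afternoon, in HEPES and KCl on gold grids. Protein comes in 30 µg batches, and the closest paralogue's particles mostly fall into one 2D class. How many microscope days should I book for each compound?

Converting days into resolution assumes that extra particles bring information from every direction. That fails when a specimen lies mostly one way, probably held by the air–water interface, because further images largely duplicate the view you have.

Your paralogue suggests that all four samples could share this fault. You might spend the entire allocation on maps too smeared to distinguish binding poses, and tilting would only partly compensate.

Book a pilot first. Small CDK–cyclin complexes can be extremely biased, and a lysine-rich peptide can bring about 2.3 Å within reach, on one laboratory's evidence. Freeze one inhibitor complex at 0.4 mg/mL, with and without 200 µM of the established 21-residue additive. Compare angular distributions and directional resolution after refining at least 500 movies in 3D. Once coverage is broad and density unstreaked, allow time for tens of thousands of movies per structure, checking each compound's grid likewise before its run.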